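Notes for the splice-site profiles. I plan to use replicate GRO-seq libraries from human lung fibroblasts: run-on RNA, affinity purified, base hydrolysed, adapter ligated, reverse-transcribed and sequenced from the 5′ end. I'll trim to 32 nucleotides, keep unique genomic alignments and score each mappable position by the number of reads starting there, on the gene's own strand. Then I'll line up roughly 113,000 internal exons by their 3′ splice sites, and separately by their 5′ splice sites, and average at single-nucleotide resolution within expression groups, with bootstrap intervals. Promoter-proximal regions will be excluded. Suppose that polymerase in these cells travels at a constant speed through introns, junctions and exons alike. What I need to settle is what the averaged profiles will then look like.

Constant speed gives uniform polymerase occupancy, but the score counts fragment ends that survive library preparation. Run-on RNA must first be captured, with an efficiency that depends on its labelled nucleotide content. Hydrolysis then creates the 5′ end, which must be repaired, ligated, copied and amplified. Cleavage and especially ligation depend on the bases around that end, and disfavoured fragments are left behind.

At unrelated positions, these preferences average away. Aligning 113,000 splice sites instead puts the same bases in register: the pyrimidine tract and AG at the 3′ site, and the exonic AG followed by GURAGU at the 5′ site. Even a preference of tens of percent would survive intact, and severalfold ligation preferences are plausible. Bootstrapping will simply put narrow intervals around the artefact. Differences in GC and U content can also add broader shifts between exons and introns.

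Spliced RNA offers another route to loss, because reads starting within about 31 nucleotides of an exon's end would cross the junction and often fail genomic alignment. This should be secondary, since purified run-on fragments lie close to polymerase and are mostly still unspliced.

The profiles will therefore not be flat. Sharp, reproducible peaks and troughs should appear at both splice sites, with similar relative shapes across expression groups, mimicking pausing despite constant speed. The appropriate null is a profile predicted from sequence-dependent read-start rates learned far from junctions, checked against intronic decoy sites with matching motifs. Only departures from that null could suggest a change in speed.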